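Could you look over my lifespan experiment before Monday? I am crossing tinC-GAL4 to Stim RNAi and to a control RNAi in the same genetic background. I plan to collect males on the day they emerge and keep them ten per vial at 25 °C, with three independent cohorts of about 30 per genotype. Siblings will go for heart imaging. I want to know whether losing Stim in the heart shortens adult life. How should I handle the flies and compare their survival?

Run an ordinary survival assay on intact flies. Wing removal matters when Stim or Orai is knocked down with 4xhand-GAL4, which damages wings, probably through the wing hearts, and exaggerates the lifespan deficit. Your driver is tinC-GAL4, which spares the wings, so you have no reason to clip. Count age from eclosion, and score deaths and supply fresh food every three days. Plot Kaplan–Meier curves, compare them with a log-rank test stratified by cohort, and report each cohort's control median minus its knockdown median alongside your heart measurements.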